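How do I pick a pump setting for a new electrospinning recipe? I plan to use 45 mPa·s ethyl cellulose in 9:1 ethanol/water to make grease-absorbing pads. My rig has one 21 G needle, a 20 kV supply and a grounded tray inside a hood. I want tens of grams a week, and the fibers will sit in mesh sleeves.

Since you are mapping an unfamiliar system, the span you choose to search will limit what you can find. People usually explore outward from a familiar value until results sour. If the process works in two separate regimes, that reveals only the nearer one.

For you, the familiar value would be 1 mL/h, and sputtering at around ten times that could make your weekly target look hopeless. But a close relative of your recipe, 20% of the 10 mPa·s grade in 8:2 ethanol/water, becomes stable at 100–150 mL/h from an ordinary needle. The cone moves up into the bore, and the microfibers land porous, unbeaded and more uniform than at 1 mL/h. Fast delivery probably leaves no time for the tip to dry.

Your grade and solvent differ, so that window may shift or be absent. Check first that your pump can handle the back pressure, especially with a more viscous solution. Then spin downward at 1, 10, 30, 60, 100 and 150 mL/h, pressing on past intermittent jets. Vacuum-dry and weigh ten-minute collections, inspect them by electron microscopy, and use the quickest feed that consistently gives steady jetting and separate, bead-free fibers.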